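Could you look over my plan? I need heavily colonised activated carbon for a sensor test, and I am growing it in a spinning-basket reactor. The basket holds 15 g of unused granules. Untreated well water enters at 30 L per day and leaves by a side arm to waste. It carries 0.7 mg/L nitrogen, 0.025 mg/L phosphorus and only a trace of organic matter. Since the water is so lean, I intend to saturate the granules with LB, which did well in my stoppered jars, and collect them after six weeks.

Going straight from the jars would give you the weaker feed, and waiting six weeks would miss the peak. LB's nitrogen and phosphorus matter in a jar because nothing replaces the water's own. Your inlet replaces them continuously.

1. Budget the minerals as concentration × flow × time ÷ dry mass. Eight days brings each gram about 11 mg nitrogen and 0.4 mg phosphorus, against approximate needs of 1.2 mg and 0.26 mg for 10 mg substrate carbon.
2. With both covered, use sucrose. It holds firmly to the carbon and may grow several times as much biofilm. Shake your granules for 24 hours in 750 mL of sterile 0.48 g/L solution, and confirm that dissolved organic carbon falls.
3. Rinse briefly, fill the basket and keep the well water running.
4. Book the sensor test for about day eight, since numbers decline afterwards.

The evidence for basket reactors is thin, so also run LB-loaded and unloaded granules separately. Compare flow cytometry counts per dry gram using one sonication procedure throughout.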